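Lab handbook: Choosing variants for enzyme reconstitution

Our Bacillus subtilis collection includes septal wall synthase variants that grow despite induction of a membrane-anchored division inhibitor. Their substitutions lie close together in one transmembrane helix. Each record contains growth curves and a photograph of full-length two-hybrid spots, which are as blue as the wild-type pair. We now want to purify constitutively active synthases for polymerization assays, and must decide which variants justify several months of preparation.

Establish whether each variant still recruits the inhibitor before purifying it. Two-hybrid colour can stay unchanged when recruitment is lost, so these records could lead you to purify an enzyme with ordinary activity. Steps 1 and 3 matter most.

1. Install each allele at the native locus, because remaining wild-type synthase could recruit inhibitor. Image fluorescent inhibitor with an independent ring marker, and divide inhibitor-positive rings by all marked rings. Check fusion integrity and abundance, since degradation can mimic failed recruitment. If turnover is rapid, delete the responsible protease in every compared strain.

2. Map the inhibitor's targeting segment through truncations and domain swaps with a protein of similar topology. Choose by localization, scoring growth inhibition separately, because a segment can reach the septum without blocking anything. If no stable segment localizes, omit the segment assays.

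3. Run the two-hybrid assay with that segment against wild-type and variant synthases, keeping full-length inhibitor alongside. The segment may expose a defect that the whole protein conceals.

4. Co-immunoprecipitate segment and synthase from B. subtilis to test association in the native organism. Normalize recovery to wild type across biological replicates.

5. Check specificity. Depleting the synthase should delocalize the inhibitor, whereas depleting another complex member should not. Inhibitor substitutions at the proposed interface should remove both localization and inhibition. Structure predictions provide only support.

6. Measure length without inhibitor, because hyperactive division mutants are typically short.

Set aside variants combining lost localization, reduced segment binding and normal length, since impaired recruitment explains their resistance. Advance those with short cells or persistent recruitment as candidates, remembering that the latter may simply tolerate the inhibitor.

This precaution rests on limited, partly qualitative evidence, and nobody knows how often full-length assays mislead. Test each allele individually.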